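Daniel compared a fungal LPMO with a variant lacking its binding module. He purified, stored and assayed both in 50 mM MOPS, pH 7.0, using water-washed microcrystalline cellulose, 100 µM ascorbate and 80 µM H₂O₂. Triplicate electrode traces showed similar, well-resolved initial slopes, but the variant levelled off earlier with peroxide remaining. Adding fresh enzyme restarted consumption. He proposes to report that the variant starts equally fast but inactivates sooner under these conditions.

The usual approach is to compare curves in one buffer and attribute the difference to the proteins, and its weakness is that the buffer can treat them unequally. That concern arises with phosphate, which in some LPMOs hastens peroxide-driven inactivation and slows copper reduction about tenfold. The slower reduction then lowers product formation if scarce reductant or inaccessible substrate makes re-reduction limiting. Such data would need separate buffer comparisons of reduction, initial rate and lifetime.

Daniel, however, used MOPS from purification through assay, so there is no phosphate to cause either effect. MOPS is already the reference buffer near pH 7, and a phosphate titration would add nothing to his claim.

He should go ahead. For each protein, he should divide the background-corrected initial slope by enzyme concentration to obtain the rate, and divide the peroxide consumed at the plateau by enzyme concentration to estimate total turnover. He should report both with replicate variation, naming the buffer and the reactant concentrations. The restart with fresh enzyme supports inactivation, and his conclusion stands as worded.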